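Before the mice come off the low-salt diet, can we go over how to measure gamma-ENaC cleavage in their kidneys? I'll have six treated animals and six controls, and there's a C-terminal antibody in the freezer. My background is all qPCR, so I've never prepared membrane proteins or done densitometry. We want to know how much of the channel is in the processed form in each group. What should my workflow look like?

Run a Western on crude kidney membranes and compare each form between groups. Your antibody should detect full-length gamma-ENaC at 80 to 85 kDa and cleaved forms at 65 to 70 kDa.

Harvest while the mice are still on the diet, alternating groups at the same time of day, and snap-freeze. Homogenize half a kidney in 1 mL of ice-cold 250 mM sucrose, 10 mM triethanolamine, pH 7.6, with protease inhibitors. Spin at 1,000 g for 10 minutes, then spin the supernatant at 100,000 g for an hour, both cold. Resuspend that pellet and measure protein by BCA. Without an ultracentrifuge, the first supernatant usually works.

Heat in reducing sample buffer at 60°C for 15 minutes, since boiling aggregates membrane proteins. Run 30 to 40 micrograms per lane on one 8% gel, transfer to PVDF, stain for total protein, block and probe overnight, starting at 1:1,000.

Measure unsaturated, background-subtracted bands in ImageJ, normalize each to total protein, and compare groups by Welch's t-test. Also divide cleaved by cleaved plus full-length, which low salt should increase. Call this a cleavage index, because an antibody may detect the forms unequally even when all retain its epitope. A true percentage processed needs calibration against an antibody-independent measurement, such as targeted mass spectrometry of gel slices.

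Practice on a spare kidney, using a dilution series to check linearity as you would for qPCR. If the bands smear together, PNGase F sharpens them and shifts both lower.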